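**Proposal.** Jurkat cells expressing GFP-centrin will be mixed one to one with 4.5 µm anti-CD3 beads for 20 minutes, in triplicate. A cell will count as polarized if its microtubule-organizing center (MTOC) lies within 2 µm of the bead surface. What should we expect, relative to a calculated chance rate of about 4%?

**Review.** Your chance rate assumes that the reference object stays outside the cell. Once such an object enters, much more of the cell lies close to it, and coincidences multiply.

Jurkat cells can efficiently engulf these beads. For a bead just inside the membrane, rough geometry puts chance proximity at 20–40%. You could therefore score well above 4%, in all three replicates, even without directed movement. Real polarization may occur too, but this score can't separate the two.

I would replace the beads with a flat stimulus. Let cells preincubated with 1 µg/ml mouse anti-CD3 settle for 15 minutes at 37°C on glass coated with 25 µg/ml anti-mouse IgG. Fix, take z-stacks, and count MTOCs that are both centered and at the glass. Get your baseline from cells on a non-activating adhesive surface.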